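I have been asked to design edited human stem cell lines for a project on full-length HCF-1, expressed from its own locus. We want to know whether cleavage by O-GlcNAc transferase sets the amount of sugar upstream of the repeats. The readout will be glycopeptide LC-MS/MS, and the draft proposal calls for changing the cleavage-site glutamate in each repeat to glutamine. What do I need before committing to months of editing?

My glycopeptide signals will come from an enzyme that also binds and cuts the repeats, so an edit could change them without acting through cleavage. With an overexpressed single-repeat fragment in HEK 293 cells, glutamate substitutions lower upstream sugar, although losing cleavage alone hardly matters. Full-length protein at native levels may behave differently, so I need to check.

I will compare wild type, the glutamine version and a docking mutant, in replicate and at matched levels. For docking, I will keep each glutamate and put alanines at the threonines corresponding to repeat positions 17, 19, 21 and 22. Deleting the recognition sequences will provide confirmation.

After checking peptide coverage and loss of cleavage, I will divide each upstream glycoform's signal by its peptide's total, unmodified included, keeping wild-type precursor and products apart. A drop unique to the glutamine version is an artifact. Should the docking mutant drop too, I must untangle recruitment from cleavage before interpreting it.

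I am adding this comparison to the proposal, with the docking mutant as the intended control.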